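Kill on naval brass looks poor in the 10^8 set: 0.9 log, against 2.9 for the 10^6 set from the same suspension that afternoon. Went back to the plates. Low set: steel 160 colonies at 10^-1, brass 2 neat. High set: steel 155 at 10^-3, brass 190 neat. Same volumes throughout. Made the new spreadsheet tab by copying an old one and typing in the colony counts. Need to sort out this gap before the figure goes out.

Your counts give 2.9 logs for both sets, so the gap is in the spreadsheet.

- The low set is 1,600 on steel against 2 on brass, an 800-fold drop, or 2.90 logs.
- The high set is 155,000 against 190, an 816-fold drop, or 2.91 logs.

Most likely the copied tab kept 10^-1 as the steel dilution, since 1,550 against 190 gives exactly your 0.9. Change it to 10^-3. If that cell is already right, check that brass is entered as neat and that no formula points to the old tab.

Check any other copied tabs before regenerating the figure, and mark the low result as approximate, because it rests on only two colonies.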